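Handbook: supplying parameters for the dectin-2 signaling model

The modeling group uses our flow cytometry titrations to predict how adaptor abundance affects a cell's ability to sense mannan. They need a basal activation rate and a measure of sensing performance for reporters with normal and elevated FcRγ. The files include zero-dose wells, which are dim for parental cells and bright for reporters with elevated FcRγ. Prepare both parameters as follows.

1. Do not equate zero dose with basal activation. Sensitized dectin-2 probably recognizes the culture's own glycans, though evidence is limited to one line.
2. Compare 48-hour cultures in 25 mM mannose and 25 mM galactose after 16 hours of mock stimulation, giving GFP time to clear. Mannose-specific suppression that spares dectin-1 supports recognition.
3. Treat the remaining signal as an upper bound on basal activity, because blocking may be incomplete.
4. Report performance as dose–GFP mutual information maximized over dose probabilities. Extra adaptor can reduce this while increasing brightness and lowering EC50.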